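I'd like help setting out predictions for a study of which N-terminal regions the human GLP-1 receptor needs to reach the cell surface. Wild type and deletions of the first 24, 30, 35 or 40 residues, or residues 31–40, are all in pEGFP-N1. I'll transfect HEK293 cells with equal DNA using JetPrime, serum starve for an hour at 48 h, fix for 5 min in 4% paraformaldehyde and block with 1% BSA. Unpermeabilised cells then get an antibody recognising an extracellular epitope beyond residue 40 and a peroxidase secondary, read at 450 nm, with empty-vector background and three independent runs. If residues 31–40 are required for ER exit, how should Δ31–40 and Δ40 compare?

Let's draw the two constructs. Δ31–40 keeps the signal peptide, roughly residues 1–23, while Δ40 loses it along with the candidate segment. Both keep the antibody's target sequence. If the segment is required for ER exit, neither should reach the surface. Now suppose we saw that and drew the wrong conclusion. What could have misled us?

Δ40 might fail simply because it lacks a signal peptide and inserts poorly into the ER membrane. Some receptors manage using their first transmembrane helix, so we shouldn't assume this, and our series already tests it. Δ24 and Δ30 also lack the signal peptide but retain residues 31–40. If they reach the surface, that explanation falls away. If they don't, Δ40 is uninformative and Δ31–40 carries the argument.

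We might also have made less receptor, which empty-vector subtraction cannot reveal. But these are small deletions in the same vector, and ordinary transfection differences of perhaps twofold would not take a strong signal to background. That would need something like a tenfold loss. Provided the constructs are in-frame GFP fusions, such a loss would be obvious from their fluorescence, so we can readily check it in the same cells.

Finally, fixation might let antibody reach retained receptor and hide a defect. Five minutes in paraformaldehyde without detergent should cause little leakage, far short of making an ER-retained mutant resemble wild type.

So we predict that Δ31–40 and Δ40 will both be low, near empty-vector background, with no meaningful difference between them. The most convincing pattern would have Δ24 and Δ30 near wild type, with Δ35 depending on which half of the segment matters. Substantial surface Δ40 would argue against a strict requirement for those residues. The ELISA reports surface absence, so seeing the GFP overlap an ER marker would place the block specifically at ER exit.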